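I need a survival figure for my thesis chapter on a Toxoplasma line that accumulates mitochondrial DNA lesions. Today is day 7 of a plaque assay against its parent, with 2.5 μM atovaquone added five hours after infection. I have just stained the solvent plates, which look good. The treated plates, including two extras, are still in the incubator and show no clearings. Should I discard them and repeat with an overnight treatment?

Keep those plates incubating, undisturbed and still in drug. Your mutant may be alive but too slow to have cleared any fibroblasts, and an overnight treatment would measure recovery after washout instead.

Today, search the extras at high magnification for clusters of healthy vacuoles. Around day 12, fix and stain both strains together. This timing has thin support, so watch the extras for countable plaques. Include small plaques, divide by each strain's solvent count, and multiply by 100. Report both fixation days. Plaques that emerge only late suggest tolerance.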